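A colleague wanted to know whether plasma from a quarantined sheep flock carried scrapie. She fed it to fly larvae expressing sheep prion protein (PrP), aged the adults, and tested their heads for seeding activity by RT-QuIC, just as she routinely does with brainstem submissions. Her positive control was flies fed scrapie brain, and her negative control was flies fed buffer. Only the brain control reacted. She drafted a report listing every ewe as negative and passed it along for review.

The report should be held, because infected ewes could have given exactly this result. Infected brain produces both seeding and illness in PrP flies, but infected blood can hasten climbing loss and death without detectable seeding. Her brain control therefore says nothing about detection in plasma.

She should repeat the feeding in PrP flies and non-PrP flies carrying the same driver, including buffer, uninfected plasma and plasma from a confirmed case, with anticoagulant and storage matched. For each treatment, she should repeatedly test three vials of 15 age-matched, mated females. At a fixed time after tapping down, she should count flies in the top and bottom zones and calculate (N + top − bottom)/(2N), where N is the total. Each vial yields one slope against age.

A ewe is presumptively positive if her plasma causes significantly faster decline than uninfected plasma in PrP flies only. Earlier death supports that call, and negative fly RT-QuIC cannot reverse it. No cutoff is validated, so the rule needs checking on blinded known samples, and positives need independent confirmation in the sheep.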